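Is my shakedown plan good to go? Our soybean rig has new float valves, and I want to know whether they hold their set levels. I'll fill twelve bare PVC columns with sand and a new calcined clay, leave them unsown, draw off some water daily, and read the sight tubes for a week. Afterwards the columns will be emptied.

Best answer: Bare pipe and an unfamiliar clay catch the eye, because materials that work mechanically can still harm what grows in them. Wick-watered soybean is stunted and shallow-rooted without a polyethylene sleeve, for reasons unknown, and some clays wick well but kill plants early. Growth experiments need sleeves and a clay tested to maturity on that account.

Both problems require a plant, and your columns contain none. Whether a valve refills to its mark has nothing to do with how soybean would fare.

Run it as written. Saturate the columns, let them drain for about four days, mark each level, and check that it returns after every withdrawal.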